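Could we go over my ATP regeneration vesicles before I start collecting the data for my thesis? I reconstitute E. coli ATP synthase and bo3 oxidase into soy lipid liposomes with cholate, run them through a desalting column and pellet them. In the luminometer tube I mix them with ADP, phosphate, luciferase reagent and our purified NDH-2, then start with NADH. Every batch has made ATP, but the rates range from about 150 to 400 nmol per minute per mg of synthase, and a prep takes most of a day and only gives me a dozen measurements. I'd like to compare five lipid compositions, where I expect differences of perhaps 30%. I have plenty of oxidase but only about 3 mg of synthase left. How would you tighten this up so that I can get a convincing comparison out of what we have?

I'd make all five compositions side by side at small scale, repeat that on six separate days, and compare within each day. Your spread probably comes mostly from reconstitution, and this design cancels whatever a day's preps share. At 40 µg of synthase each, thirty preps use 1.2 mg.

1. Freeze single-use aliquots of all three enzymes, and use one lot of each lipid.
2. Extrude the liposomes at 100 nm, then keep the lipid concentration, cholate ratio and timing identical.
3. Run five desalting columns in parallel and try omitting the pelleting, which costs time and gives variable recovery. If rates fall, use a second desalting pass to remove residual cholate.
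4. You don't mention quinone. If you rely on what copurifies with the oxidase, add a fixed amount, such as 1 mol% Q10 dried with the lipids. Check that doubling NDH-2 doesn't raise the rate. Adding it to finished vesicles is normally fine, but if doubling lowers the rate, the protein or its detergent may be causing a proton leak, so use less.
5. Measure initial rates in triplicate, at fixed temperature and in random order, with an ATP standard in every tube. Include one uncoupler control per prep. About 0.5 µg of synthase per run should be ample, giving 75 to 200 pmol per minute.
6. Normalise to recovered synthase, using gel densitometry against purified standards, since total protein includes the oxidase.

First, make three preps of your reference lipid in one day. If their variation is around 10 to 15%, six days gives you a reasonable chance of resolving 30%. If it's nearer 25%, try Bio-Beads for detergent removal, or compare three compositions with more repeats.

Analyse log rates with day as a blocking factor and Dunnett's test against the reference, counting each reconstitution as one replicate.

Lipids can also change oxidase activity and proton leak, so use the leftovers to measure NADH oxidation and ACMA quenching. Those will help when an examiner asks whether the effect is on the synthase or its driving force.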